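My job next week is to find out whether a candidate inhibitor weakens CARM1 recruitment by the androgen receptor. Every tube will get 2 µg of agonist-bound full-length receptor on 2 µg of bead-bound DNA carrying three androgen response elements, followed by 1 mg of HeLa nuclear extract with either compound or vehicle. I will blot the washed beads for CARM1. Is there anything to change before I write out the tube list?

The receptor amount deserves a moment's thought, because I need a strong vehicle signal. With the truncated variant ARv7, loading about four times the best input brings down less coactivator, even when unbound receptor is removed first. If that variant were included, I would titrate it through the whole pulldown.

But all my tubes contain full-length receptor with agonist, and under these conditions its CARM1 recovery shows no decline up to about 2 µg. I would only need to check before going higher. I will keep 2 µg, include a no-receptor control and run the experiment as planned.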